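Capture-SELEX is meant to find RNA switches by tethering a library to a short strand and collecting whatever a chemical releases. RNAs that fold over their docking site attach poorly and wash away, even if they are excellent switches.

The original nCounter microRNA panel is meant to take a census, but for unknown reasons it can overlook miR-124, even in neurons full of it. With either method, a missing sequence may reflect selective recovery.

**Worked case**

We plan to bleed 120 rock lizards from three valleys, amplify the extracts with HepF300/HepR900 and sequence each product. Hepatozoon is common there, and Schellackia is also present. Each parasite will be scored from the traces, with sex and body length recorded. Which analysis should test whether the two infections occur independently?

The primers correspond to the tether or panel, and Hepatozoon to the overlooked RNA, except that its loss depends on a competitor. Though designed for Hepatozoon, this pair favours eimeriorinids, so co-infected lizards can read as clean Schellackia. The "both" category would empty, falsely suggesting that one parasite excludes the other.

Before fitting anything, mark Schellackia reads as Hepatozoon unknown and resolve them by hemogregarine-specific PCR or melt-curve qPCR. Test known mixtures too, since qPCR may favour Hepatozoon and every method misses some eimeriorinids. Then compare infections in a two-by-two table, accepting any verified positive, and repeat the analysis with unresolved animals counted each way.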